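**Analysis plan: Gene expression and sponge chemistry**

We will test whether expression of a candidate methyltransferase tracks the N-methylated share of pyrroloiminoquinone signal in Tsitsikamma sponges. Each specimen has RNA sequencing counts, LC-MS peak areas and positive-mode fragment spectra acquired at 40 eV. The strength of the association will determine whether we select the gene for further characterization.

The association depends on which peaks count as methylated. Losses of •CH₃ or CH₄ will not qualify a peak, because methyl-free pyrroloiminoquinones also produce them, apparently by core rearrangement, and would inflate the share. Putative N-methyl status will require either a reference spectrum match or a 14.0157 Da increase in both precursor and class-specific fragments, such as the tsitsikammamine shift from about m/z 145.03 to 159.05. Unresolved signal will be reported separately. As these criteria lack validation, we will verify them with standards of both kinds before calculating correlations.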